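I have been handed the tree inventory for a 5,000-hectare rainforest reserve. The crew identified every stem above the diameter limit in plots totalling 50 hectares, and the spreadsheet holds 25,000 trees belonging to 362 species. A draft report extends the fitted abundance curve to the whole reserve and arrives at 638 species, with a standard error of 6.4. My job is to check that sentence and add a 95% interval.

My logseries α is 60, so 6.4 is just √(α ln 2). That is Fisher's plateau for a species count, which ignores that we saw only 1% of the reserve. I should expect three to five times more, even with a correct model.

I'll recompute from the s = 362 observed and U = 276 unseen species:

Var ≈ U + (U/α − X + x)²α/(s/α − x).

Here x = n/(n + α) for our n stems, and X uses the reserve's projected stem count instead. The standard error becomes 23, so I'll write 638 ± 45, conditional on the logseries.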